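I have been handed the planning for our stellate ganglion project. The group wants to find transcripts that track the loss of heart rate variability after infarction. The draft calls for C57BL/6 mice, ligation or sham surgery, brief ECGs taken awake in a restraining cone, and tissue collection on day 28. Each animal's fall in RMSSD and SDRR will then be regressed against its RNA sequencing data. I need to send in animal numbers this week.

These numbers arise largely from autonomic nerves adjusting the timing of each beat while the mouse is being held. In C57BL/6, restraint leaves a rapid, nearly uniform rhythm before any surgery. Infarction then has little to take away, and I could end up regressing thousands of genes against measurement noise.

I need animals with variability to lose. F1 offspring of C57BL/6 and 129 should start three or four times higher and drop by something like 60–80%, though I will plan on less. Reports from different labs conflict, so I want to see the baseline difference in our cones first. I will record both backgrounds for ten minutes after acclimatisation, then again ten minutes after intraperitoneal atropine, 0.5 mg/kg, with propranolol, 1 mg/kg. A severalfold gap that closes would justify switching.

Roughly half the infarcted hybrids may never reach tissue collection. I will therefore request two females or 2.5 males per infarct sample, aged three to six months. Sequencing can wait until recordings on days 3, 7, 14 and 28 show a real deficit against shams.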